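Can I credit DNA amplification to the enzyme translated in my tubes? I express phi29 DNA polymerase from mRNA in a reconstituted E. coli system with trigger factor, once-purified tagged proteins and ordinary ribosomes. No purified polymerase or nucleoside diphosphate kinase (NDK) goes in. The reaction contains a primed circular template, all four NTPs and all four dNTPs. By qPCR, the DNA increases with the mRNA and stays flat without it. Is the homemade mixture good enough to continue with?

The usual approach is to leave out the purified enzyme and compare reactions with and without its mRNA. Its weakness is that the same activity can enter with other components and obscure the difference. This happens when newly translated NDK has to make CTP from CDP. Trigger factor can carry host NDK through stringent repurification, so those experiments call for omitting it, repurifying the other proteins and washing the ribosomes.

Your reaction already contains every nucleotide as a triphosphate. Nothing has to be made from CDP, and stray NDK cannot substitute for a DNA polymerase. The usual comparison is therefore sound, and your flat control supports the straightforward reading that the translated polymerase is responsible.

Carry on with the same mixture, trigger factor included. Additional purification could cost you translation yield without improving the answer. Run replicate time courses with and without mRNA, and calculate amplification relative to each reaction's starting DNA. For a final specificity check, substitute an mRNA encoding a catalytically inactive polymerase, keeping the RNA amount and incubation conditions the same.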